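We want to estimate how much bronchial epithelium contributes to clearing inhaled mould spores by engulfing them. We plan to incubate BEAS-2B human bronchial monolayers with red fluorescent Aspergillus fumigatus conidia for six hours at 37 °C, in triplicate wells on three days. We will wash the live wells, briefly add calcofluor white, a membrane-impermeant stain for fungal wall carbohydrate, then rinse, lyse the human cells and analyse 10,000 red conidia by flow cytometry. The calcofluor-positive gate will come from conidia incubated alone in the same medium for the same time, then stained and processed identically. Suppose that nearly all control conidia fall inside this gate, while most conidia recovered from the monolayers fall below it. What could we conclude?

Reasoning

A conidium inside a living cell is shielded from calcofluor, so engulfment would produce dim red particles. But brightness also depends on how much stainable wall a spore exposes. Over six hours in warm culture medium, conidia swell, shed their hydrophobic coat and expose more polysaccharide, staining much more strongly than resting spores. The gate will therefore be set on swollen conidia. Bronchial epithelial cells can restrain the germination of spores that remain outside them, and those spores could fall below the gate despite full access to the dye. Matching the medium and time does not match the developmental stage, and replication would simply reproduce that bias.

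Could the processing erase real protection? Leftover calcofluor might stain internal spores at lysis, or enter damaged cells. The rinse makes carryover small, though, and either error would move spores into the gate, so neither explains a mostly dim population. Human cell debris would be dim too, but selecting red particles of conidial size should exclude it.

Then there is the denominator. Washing removes unattached spores and retains engulfed ones. If, for illustration, a tenth of the inoculum stayed behind and 70 percent of that was inside cells, uptake would be only 7 percent. Counting 10,000 events gives a precise proportion among recovered spores without revealing what share of the dose they represent. Nor does being inside a cell mean that a spore has been killed.

I would conclude only that most recovered conidia bind less calcofluor than conidia grown alone. I am confident that this cannot establish majority engulfment or airway clearance, though unsure how much of the shift delayed swelling would cause. Before calling it uptake, I would stain a parallel sample after lysis, when every spore is accessible. Spores that remain dim would expose a faulty gate, whereas a shift into it would support real shielding. I would also count conidia in the washes and lysate, so that uptake can be expressed against the whole dose.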